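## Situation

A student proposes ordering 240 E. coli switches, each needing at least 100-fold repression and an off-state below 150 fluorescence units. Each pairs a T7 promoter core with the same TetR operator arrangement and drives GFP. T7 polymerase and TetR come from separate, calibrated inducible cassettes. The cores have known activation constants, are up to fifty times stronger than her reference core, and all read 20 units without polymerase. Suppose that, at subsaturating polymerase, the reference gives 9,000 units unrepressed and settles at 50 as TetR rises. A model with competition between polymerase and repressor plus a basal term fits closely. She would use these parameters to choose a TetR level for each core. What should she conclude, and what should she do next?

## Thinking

Her reference passes comfortably, with 180-fold repression and an off-state of 50. Carrying the fit over to other cores, though, assumes that the basal term stays fixed when the core changes, and one core cannot show that.

Consider what the floor contains. Only 20 units appear without polymerase, so the other 30 depend on it. If TetR and polymerase simply excluded each other, enough TetR would push the signal towards 20. It settles at 50, and the basal term absorbs the difference without explaining it.

Suppose polymerase can occasionally initiate while TetR is still bound. The 30 units would then be about one three-hundredth of the promoter's activity, and would grow with core strength however much TetR she supplied. With proportional scaling, a core fifty times stronger would settle near 1,500 units, and anything beyond roughly four times the reference would miss the 150 limit. Saturation could alter those numbers, but it could also cap the on-state and erode fold repression.

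Could the floor be harmless instead? Autofluorescence and host transcription are already covered by the 20 units. T7 polymerase might initiate elsewhere on the plasmid and read into GFP, giving a constant 30, but it is highly promoter-specific, so I think that less likely. Free TetR might stop rising, although the calibrated cassette argues against this, and stronger cores would leak more in that case too. The close fit favours neither account, because a constant floor and a proportional one give the same curve for a single core.

I therefore think it likely, though unproven, that the model will promise off-states that strong cores cannot reach. She should conclude only that the reference works, and hold the order. Next she should build the strongest core with the same operators and titrate TetR to its plateau beside the reference, at the same polymerase level. If it settles near 50, she can order as planned. If its floor rises substantially, she should refit with core-dependent leak and order only cores predicted to meet both limits.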